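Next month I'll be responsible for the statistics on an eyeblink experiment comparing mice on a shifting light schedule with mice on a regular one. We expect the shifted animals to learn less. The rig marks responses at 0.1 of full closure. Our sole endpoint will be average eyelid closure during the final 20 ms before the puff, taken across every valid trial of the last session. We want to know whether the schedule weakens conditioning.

The natural first move is to calculate one average per mouse and compare the groups. I think that's right here, but the unequal learning makes me pause over the rig's threshold.

When would that threshold matter? It would matter if I were comparing onset or peak latencies among marked responses. There is an informal impression that a cutoff of 0.1 picks up little random lid movements. Conceivably they would make up more of a poor learner's marked trials and pass for bad timing. For that question, I'd plot amplitude against latency, fit with and without amplitude, and estimate false detections before choosing a result.

Our endpoint, though, takes every valid trial over a fixed interval. A trial with no movement contributes a value near zero, a small movement contributes a small value, and a full blink contributes a large one. Nothing gets assigned a latency. I could change the rig's threshold and none of my numbers would move. Adjusting for amplitude would actually remove much of what we want to measure.

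So these are my steps:

1. I'll scale each trace so that the open eye is 0 and full closure is 1.
2. I'll apply the same trial validity rules to both groups, without knowing which schedule each mouse was on.
3. I'll average closure over the final 20 ms before the puff in each valid trial, whether or not the rig marked it.
4. I'll average those values within each mouse, since trials from one animal aren't independent.
5. I'll plot the mouse means and estimate the group difference with a confidence interval, allowing for shared cages if necessary.

Lower values in the shifted group would mean less anticipatory closure when the puff is due, which is what we set out to measure. I'll run the ordinary comparison as planned.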